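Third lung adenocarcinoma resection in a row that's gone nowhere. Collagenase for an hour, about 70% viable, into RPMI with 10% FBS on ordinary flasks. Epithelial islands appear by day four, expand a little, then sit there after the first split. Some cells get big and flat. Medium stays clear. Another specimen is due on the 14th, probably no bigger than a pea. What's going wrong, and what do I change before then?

Most likely the cells are senescing because RPMI with serum on plastic supports primary lung epithelium poorly, and splitting adds stress. Your digestion sounds adequate.

- Before the 14th, prepare conditional reprogramming cultures using irradiated 3T3-J2 feeders and complete F medium with 10 µM Y-27632. Without feeders, use Matrigel and lung organoid medium.
- Stop digesting while clusters remain, and seed just one or two wells of a 12-well plate. Freeze a fragment for DNA.
- Split 1:2 while islands are still expanding, using TrypLE briefly.

Normal airway cells can overrun either system, so check for the tumor's mutation by passage two or three. If it is TP53 mutant, 5 to 10 µM Nutlin-3a selects against normal cells in organoids. Even good protocols often fail here, so cryopreserve any spare fragments.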